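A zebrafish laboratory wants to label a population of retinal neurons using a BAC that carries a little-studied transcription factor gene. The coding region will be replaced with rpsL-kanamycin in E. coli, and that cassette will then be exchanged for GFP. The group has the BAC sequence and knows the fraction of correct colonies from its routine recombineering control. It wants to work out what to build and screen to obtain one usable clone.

Multiplying colony number by the control's success rate could predict plenty of clones when none is recoverable. A usable clone must both recombine correctly and propagate intact, so:

Expected usable clones = colonies screened × fraction correctly targeted × fraction of those remaining stable.

The control does not measure the last factor for this BAC. That factor can depend on cassette orientation, because the bacteria must carry the cassette regardless of its independent promoter or later removal. At human transthyretin, same-direction insertion fails while reversal works. One locus cannot tell us which suits a fish gene.

If stability is zero, additional colonies add nothing. It follows that the group should divide its effort between both orientations.

Let U and D be the 50 sense bases before the start and after the stop, F and L the cassette's first and last 24 bases, and rc the reverse complement. Same-direction primers are U + F and rc(D) + rc(L). Reversed primers are U + rc(L) and rc(D) + F.

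Screen both junctions, retransform positives, and keep whichever design retains its digest and streptomycin sensitivity. Exchange that cassette for sense-oriented GFP.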